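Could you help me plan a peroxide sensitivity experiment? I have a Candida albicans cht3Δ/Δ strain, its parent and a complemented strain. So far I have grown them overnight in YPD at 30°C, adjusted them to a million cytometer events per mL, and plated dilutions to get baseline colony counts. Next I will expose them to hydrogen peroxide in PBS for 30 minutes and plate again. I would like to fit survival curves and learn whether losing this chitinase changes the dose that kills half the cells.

Change how you grow the cells before collecting any curves. In YPD broth, cht3Δ/Δ daughters stay attached to their mothers, and each cluster gives one event or one colony. At four cells per particle, your mutant tube would hold four times the intended number of cells. A cluster also forms a colony if just one member survives, so the mutant could look falsely tolerant. Longer incubation will not cure this, and sonication may leave the septa joined.

The defect depends on growth conditions, so prepare all three strains as follows.

1. Streak them on Winge agar, which contains 0.3% yeast extract, 0.2% glucose and 2% agar (w/v), and grow them for 24 hours at 30°C.
2. Restreak on fresh Winge agar and grow for 14 hours at 30°C.
3. Collect directly from the plates, wash, and resuspend in PBS. Add no broth step, even in liquid Winge, which can induce filaments.
4. Examine a few hundred particles per strain and calculate m, the number of cell bodies divided by the number of particles. Look for similar values, with mostly singles and budding pairs. Include YPD-grown mutant as a clustered control. Do not skip this, because the evidence for separation on these plates is limited and qualitative.
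5. On the cytometer, gate singlets by area versus width in forward and then side scatter, and confirm similar singlet fractions. If clusters remain, score individual cells by microscopy with a viability stain instead of relying on colonies.
6. Once the checks pass, match the concentrations, treat and plate. Divide treated by untreated colony counts, correcting for dilution, and fit each strain's curve to find the dose giving 50% survival.

Repeat your baseline counts with these suspensions. Report the medium and growth phase with the fitted doses, since plate-grown cells may respond differently from broth-grown ones.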